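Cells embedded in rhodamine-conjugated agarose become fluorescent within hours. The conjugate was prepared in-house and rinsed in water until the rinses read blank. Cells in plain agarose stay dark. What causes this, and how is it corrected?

The likeliest cause is unconjugated rhodamine carried over in the agarose. Free dye can resist weeks of water washing, then escape on remelting or in warm medium containing serum. Cells concentrate many rhodamines, so a blank rinse does not prove the gel is clean.

To confirm this, incubate a cell-free gel in complete medium overnight at 37 °C, pass the medium through a 3 kDa filter, and put filtered and unfiltered portions on fresh cells. Staining by the filtrate indicates free dye. Staining only by unfiltered medium suggests dye bound to serum protein or short labelled agarose chains, which cells take up into punctate endosomes.

Correct it by dissolving the conjugate in DMSO (20 mL per 150 mg dry agarose) to release retained dye. Precipitate with acetone, filter and soak overnight in 200 mL acetone. Rinse with water, then acetone, and air dry for two days in the dark. Then set the gel, dice it and soak it in several changes of warm PBS to remove solvent and loose chains.

Dyes differ, so verify by bleaching several spots in a recast gel and watching for about eight minutes, following one for an hour or two. If fluorescence recovers, repeat the purification. Use this and the cell test to approve each batch.

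If staining returns after storage or heating, the linkage may be hydrolysing, particularly if it is an ester. Use a more stable linkage, avoid autoclaving and melt each aliquot once. Should it persist, plain agarose containing 0.5 to 1 µm fluorescent beads will mark the gel instead.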